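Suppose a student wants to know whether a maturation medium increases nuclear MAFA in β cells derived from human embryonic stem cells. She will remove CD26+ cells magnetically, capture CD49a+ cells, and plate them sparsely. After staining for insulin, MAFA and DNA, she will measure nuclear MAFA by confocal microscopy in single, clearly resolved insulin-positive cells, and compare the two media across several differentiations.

**1. When can this sort lead someone to credit β cells with another cell's signal?**

It happens when the fraction is measured in bulk, as in a lysate. Insulin-negative δ cells can be collected too, at around a sixth of the total, and their contents join the pool. Labs differ in what they find, so anyone planning a pooled assay should first check their own fraction with insulin and somatostatin antibodies.

**2. Could those cells contribute to her MAFA values?**

They could not, because each value comes from one clearly resolved cell that contains insulin. A free δ cell has no insulin and is never scored. A δ cell hidden against a β cell in an unresolved clump is not scored either. However many reach the coverslip, they stay out of her data.

**3. What should she do?**

She needs neither a somatostatin channel nor a δ correction. She should keep her panel, image both conditions with the same settings, and compare nuclear MAFA across differentiations as she intended.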